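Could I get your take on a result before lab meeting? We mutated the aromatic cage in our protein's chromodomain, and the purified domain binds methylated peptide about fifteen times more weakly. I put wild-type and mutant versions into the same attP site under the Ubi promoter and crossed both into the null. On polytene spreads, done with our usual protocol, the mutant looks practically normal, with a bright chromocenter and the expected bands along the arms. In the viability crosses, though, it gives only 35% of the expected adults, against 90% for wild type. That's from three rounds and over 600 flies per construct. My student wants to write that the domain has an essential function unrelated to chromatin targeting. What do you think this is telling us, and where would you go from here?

I think it shows that the cage matters for full function but is dispensable for gross localisation in your assay. My bet is still a targeting defect. Were the larvae for spreads reared at 18°C and the viability crosses at 25°C? Ubi transgenes can give more protein in the cold, so your spreads may have had enough to compensate for weak binding while your crosses didn't. If the temperatures differed, first repeat the spreads at 25°C and the crosses at 18°C. Other contacts with proteins or nucleic acids can also hold a protein on chromatin. A bright chromocenter could therefore hide faster exchange or loss from a few essential sites.

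The next possibility is that the mutant is unstable, since a shared attP site doesn't guarantee equal protein. Also check that the spreads came from null larvae, because wild-type protein could recruit the mutant. A separate function, such as binding a methylated nonhistone partner, comes last for now.

I'd run a western of both rescues beside a wild-type strain, using twofold dilutions of brain and disc extracts and an antibody that sees the endogenous protein. Include salivary glands from each rearing temperature, since the cold effect may not hold for your construct. Less mutant protein suggests instability, so test whether a second copy improves rescue. If both are well above endogenous levels, move to the native promoter or a knock-in.

Meanwhile, squash both genotypes on one slide, with one marked, and image below saturation at fixed settings. If you have fluorescent tags, do FRAP in live glands, which avoids fixation and should show faster recovery if binding is weaker. Then try spike-in CUT&RUN on discs or brains. Find out when the mutants die and sample before that, since your wandering larvae may be the least affected survivors. If levels, dynamics and occupancy all match at the temperature where rescue fails, your student's idea becomes attractive, and I'd compare partners by IP and mass spec.

For lab meeting, I'd give each assay's rearing temperature and say: "The cage mutation weakens peptide binding and impairs rescue without obviously changing polytene localisation."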